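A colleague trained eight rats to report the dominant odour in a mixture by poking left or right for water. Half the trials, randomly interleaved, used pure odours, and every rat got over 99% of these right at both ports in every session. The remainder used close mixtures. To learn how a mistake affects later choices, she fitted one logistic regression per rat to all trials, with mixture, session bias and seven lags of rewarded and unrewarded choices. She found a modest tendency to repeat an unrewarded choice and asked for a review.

A regression over all trials can mislead when animals spend stretches ignoring the stimulus and choosing one side. Those stretches supply many repeated errors, which can make an animal that switches after mistakes appear to repeat them. The signs are positive error weights that barely decay with lag and repetition that grows over consecutive errors. In such data, the primary analysis should separate engaged from disengaged trials with a latent-state model.

Here, the pure odours settle the matter. A rat stuck on one port would miss about half of them during the episode. They appeared throughout every session and were almost never missed, so such episodes cannot account for an appreciable share of the errors. These mistakes come from attentive rats facing difficult mixtures.

Her regression is therefore appropriate, and no state model is needed. She should keep all trials, code past choices as +1 for right and −1 for left in separate rewarded and unrewarded predictors, and report the weights with intervals across rats. The positive error weight can be read as modest repetition.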